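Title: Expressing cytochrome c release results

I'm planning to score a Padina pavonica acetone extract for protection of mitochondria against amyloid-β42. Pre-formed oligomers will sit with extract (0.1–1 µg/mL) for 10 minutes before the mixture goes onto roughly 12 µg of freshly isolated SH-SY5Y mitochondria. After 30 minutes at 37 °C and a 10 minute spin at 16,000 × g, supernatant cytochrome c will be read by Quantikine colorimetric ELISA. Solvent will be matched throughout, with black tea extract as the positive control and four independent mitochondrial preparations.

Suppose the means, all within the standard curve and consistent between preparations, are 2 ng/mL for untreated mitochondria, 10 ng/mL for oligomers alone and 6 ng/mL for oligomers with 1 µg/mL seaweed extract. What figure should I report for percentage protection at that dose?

I need to separate the release caused by oligomers from what leaks out anyway. Untreated mitochondria give 2 ng/mL, so oligomers add 8 ng/mL on their own and 4 ng/mL with extract. Before calling that protection, I should ask whether anything else could remove 4 ng/mL from the reading.

The extract is the obvious candidate. Brown algae contain phlorotannins, which bind proteins, so they might pull cytochrome c into the pellet, mask its epitopes or interfere with the antibodies. They would have to hide about 40% of the signal to explain the whole effect. But there is only 1 µg/mL of crude extract, only part of it tannin. Assuming a reaction of roughly 100 µL, it faces about 120 µg/mL of mitochondrial protein, plus membranes and amyloid, all competing to bind it. The assay diluent reduces its concentration further, and washing removes free pigments and antioxidants before they could affect the peroxidase colour reaction. Interference on that scale seems unlikely.

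Then I think about the solvent, tubes and spin. Solvent can loosen membranes, but it is matched, so its effect on baseline leakage is subtracted. Cytochrome c is basic and can stick to plastic or anionic membranes, but the same surfaces are present in every sample, and a similar fractional loss would cancel in the ratio. The spin pellets mitochondria while leaving soluble cytochrome c behind. I see no reason for these steps to selectively deplete the extract sample by so much.

I would report 50% protection at 1 µg/mL, calculated as 100 × (10 − 6)/(10 − 2), and define it as inhibition of oligomer-induced cytochrome c release above the untreated baseline. I would calculate it within each of the four preparations and give the mean and spread. Because the extract meets the oligomers first, the figure covers action on either the peptide or the mitochondria.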